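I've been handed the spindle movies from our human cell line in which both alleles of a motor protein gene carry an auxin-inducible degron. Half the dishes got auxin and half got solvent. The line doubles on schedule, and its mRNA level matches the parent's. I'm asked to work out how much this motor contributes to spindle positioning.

The solvent dishes carry the degron too. A tag can hinder a protein or cause degradation without auxin, and normal mRNA and doubling time exclude neither. If those spindles are already misplaced, adding auxin reveals only the remaining function.

I'll film the untagged parent, the degron line and that line with an untagged, native-promoter copy added, each with and without auxin. First I'll compare positioning in the untreated dishes. A defect that the added copy corrects belongs to the motor's contribution, so I'll measure the total from the parent, allowing for any auxin effect there.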